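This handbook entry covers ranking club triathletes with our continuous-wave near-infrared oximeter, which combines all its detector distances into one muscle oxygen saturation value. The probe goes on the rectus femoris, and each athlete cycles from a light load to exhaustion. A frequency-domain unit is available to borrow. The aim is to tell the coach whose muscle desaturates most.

Most people would first confirm the ranking on the borrowed unit. However, both types show smaller falls under thicker fat in this test, even in lean athletes, so agreement cannot clear the ranking.

1. Measure everyone's probe-site fat with calipers, because even about 5 mm can matter.
2. Plot each saturation fall against thickness, within sex and similar fitness where possible, since these could also affect desaturation.
3. Inspect the confidence interval, because a flat trend reassures only when tightly estimated.
4. If falls shrink with thickness, try matching or adjusting for it before giving the coach a ranking.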